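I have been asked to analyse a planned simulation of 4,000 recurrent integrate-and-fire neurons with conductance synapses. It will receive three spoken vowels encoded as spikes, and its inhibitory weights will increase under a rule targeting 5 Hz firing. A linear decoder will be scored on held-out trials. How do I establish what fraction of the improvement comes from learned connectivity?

My first impulse is to shuffle. But that assumes I can take away one property and leave everything else working. Where properties share machinery, I may lose several and charge the whole bill to one.

I remember the yeast origin recognition complex, which marks where DNA copying starts. A mutant chosen for its inability to split ATP also binds DNA badly in stringent assays, making ATP splitting look too important.

My weights have a second job as well: they give each neuron inhibition suited to its drive. Shuffling undoes this and probably destabilises firing. I could end up assigning connectivity more than the entire gain.

So a collapse won't answer the question. I need a never-trained network with the final balance, which can recover almost all of such a gain. For each synapse type I'll multiply mean peak conductance by decay time and driving force at rest, then take inhibition over excitation as g. I'll draw weights from the initial distribution, multiply inhibition by g_trained/g_initial, and freeze them. After checking for similar rates, interval variability and correlations, I'll retrain the decoders and report (trained − matched)/(trained − initial), with intervals across seeds.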